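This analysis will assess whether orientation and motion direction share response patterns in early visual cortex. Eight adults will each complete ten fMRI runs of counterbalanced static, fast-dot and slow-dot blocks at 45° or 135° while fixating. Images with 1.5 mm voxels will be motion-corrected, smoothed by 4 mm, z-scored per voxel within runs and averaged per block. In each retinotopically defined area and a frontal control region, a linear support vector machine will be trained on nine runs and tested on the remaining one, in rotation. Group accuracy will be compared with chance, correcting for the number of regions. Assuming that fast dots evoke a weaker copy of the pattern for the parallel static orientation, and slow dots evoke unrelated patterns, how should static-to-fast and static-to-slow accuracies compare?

A linear classifier trained on static blocks learns a weighting of voxels that separates 45° from 135°. A weaker copy of that pattern projects onto the same weights with the same sign but a smaller margin, whereas unrelated patterns have no consistent projection.

The processing could matter if it erased or distorted this relationship. Motion correction interpolates neighbouring voxels, and 4 mm smoothing further suppresses fine detail. Both act alike on all conditions, however, so a copy remains a copy. Transfer would vanish only if nearly all the information were very fine-grained, which is unlikely given the coarse orientation biases of early visual cortex. Within-run z-scoring applies the same scale to every condition in a voxel, and block averaging mainly reduces noise. An overall difference between moving and static responses could shift the decision boundary and pull accuracy towards 50%, but should not reverse the ordering.

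Dependence on the algorithm is also a small concern. The assumed shared signal is linear, so any reasonable linear classifier should recover it. Another algorithm might alter the exact accuracy, but could not extract consistent transfer from unrelated patterns.

Static-to-fast accuracy should therefore exceed static-to-slow accuracy in visual areas carrying the orientation pattern. Fast transfer should lie above 50% but below static-to-static decoding, while slow transfer should average about 50%, as should the frontal control. Whether a given area survives correction depends on the strength of the copy, and the fast-versus-slow difference should be tested directly within participants.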